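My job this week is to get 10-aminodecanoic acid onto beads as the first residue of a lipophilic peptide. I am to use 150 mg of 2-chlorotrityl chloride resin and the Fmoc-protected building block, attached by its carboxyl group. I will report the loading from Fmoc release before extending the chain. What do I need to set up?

The long chain makes me think of acetic acid/methanol with molecular sieves, which roughly triples loading relative to orthoformate. But that applies when a poorly soluble, unprotected ω-amino acid must form an imine with indole aldehyde resin. Mine goes on through its carboxyl, so there is no imine to form. Acetic acid could also cleave the trityl ester I want.

I will do the ordinary ester loading in dry dichloromethane with diisopropylethylamine, cap leftover sites with methanol, then wash, dry and run the Fmoc assay.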